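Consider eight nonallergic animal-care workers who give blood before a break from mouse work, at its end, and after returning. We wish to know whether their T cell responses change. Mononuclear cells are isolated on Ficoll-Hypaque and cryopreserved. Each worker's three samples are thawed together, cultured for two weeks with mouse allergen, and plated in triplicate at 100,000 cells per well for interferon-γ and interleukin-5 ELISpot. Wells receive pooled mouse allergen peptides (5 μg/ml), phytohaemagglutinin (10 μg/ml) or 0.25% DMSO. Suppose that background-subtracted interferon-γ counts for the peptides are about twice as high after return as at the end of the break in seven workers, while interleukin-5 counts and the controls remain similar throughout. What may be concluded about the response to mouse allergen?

If I follow an allergen-specific T cell through this experiment, it is drawn, separated, frozen, thawed and then kept with allergen for two weeks. During that time it divides repeatedly while many bystanders die, and whatever activation state it had in the worker is overwritten. The spots come from its descendants. I am therefore measuring a combination of starting frequency, capacity to expand and cytokine output after culture.

Could that history manufacture the difference? Expansion can easily distort a single count twofold, but each worker's samples are thawed together and treated alike. To give the same rise in seven of eight workers, it would have to favour the return samples consistently, which most plausibly means that they already differed when drawn. Culture limits what I can say about the size and cellular basis of the change, and could blur a small interleukin-5 shift, but it does not explain away the direction.

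I also wonder about freezing, since the end-of-break cells have been stored longer. With proper cryogenic storage, most injury occurs during freezing and thawing, and some extra weeks or months should not halve a response. Phytohaemagglutinin is too strong a stimulus to exclude subtle damage, but its stability, together with steady interleukin-5 counts, argues against a general difference in fitness. The unchanged DMSO wells likewise argue against lingering nonspecific activation.

I would conclude that returning to mouse work is associated with a stronger allergen-specific interferon-γ recall response in most of these workers, about twofold as measured after expansion, with no detectable change in interleukin-5. That fits a boost of Th1-type memory on re-exposure. It does not establish that circulating specific cells doubled or that the response protects against allergy, and whether it fell during the break depends on the pre-break samples.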